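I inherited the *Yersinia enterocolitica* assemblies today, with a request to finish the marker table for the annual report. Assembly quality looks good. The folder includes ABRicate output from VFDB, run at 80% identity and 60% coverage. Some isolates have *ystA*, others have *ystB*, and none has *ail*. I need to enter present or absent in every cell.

Can I really enter absent? Isolates with *ystA* usually have *ail* too. This screen can drop *ail* from every carrier in the species while reporting other genes normally, probably because its reference is too divergent. Better assemblies would not fix that. Since the cause is unproven and database versions differ, I'll look up which species supplied our entry.

What I need most is a known *Y. enterocolitica* carrier, run exactly as these were. Borrowing *Y. pseudotuberculosis* won't do, because its copy can be detected even when ours is missed. If the proper control fails, I must discard the negatives.

Next I'll annotate everything with Bakta and align the candidates to *Y. enterocolitica ail*, since OmpX can attract a similar label. My cutoffs must separate known carriers from non-carriers. Any isolate still showing *ystA* or virulence plasmid genes without *ail* gets another look.

For today, the column reads "undetermined". The final counts will go out with the methods, database version, thresholds and control results.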